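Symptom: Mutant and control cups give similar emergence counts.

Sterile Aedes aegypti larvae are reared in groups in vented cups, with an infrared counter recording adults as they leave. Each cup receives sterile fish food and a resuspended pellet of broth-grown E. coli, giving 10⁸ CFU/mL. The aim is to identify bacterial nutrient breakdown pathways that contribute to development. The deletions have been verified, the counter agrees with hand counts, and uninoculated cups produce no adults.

The detail to notice is the pellet. At 10⁸ CFU/mL, larvae receive a large stock of biomass made in rich broth. It probably supplies metabolites that bacteria would otherwise have to produce from the diet. Even cells unable to divide can slowly carry roughly half the larvae to adulthood at such a dose. Extra cups or a more precise counter will not remove this compensation.

1. Add a low-dose arm, which is the change that matters most. Run each mutant and its isogenic parent at about 10³ and 10⁸ CFU/mL simultaneously. Wash the cells, verify doses by plating, and retain uninoculated cups.
2. Confirm that the parent reliably produces adults from the small inoculum. Otherwise, increase it stepwise and use the lowest reliable dose.
3. Give each cup the same food and number of sterile first instars, or house larvae singly if possible. Begin with five independent replicates. Inspect daily for 14 days, since the counter cannot distinguish stalled larvae from dead ones.
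4. Measure viable bacteria in the water over time and in fourth instars. Pay particular attention to the low dose, because colonisation defects can depend on dose and rearing conditions.
5. Fit the binomial mixed model adult ~ strain * dose + (1 | replicate), adding (1 | cup) for larvae sharing a cup. Test mutant against parent within each dose, with a multiple comparison correction.

Reduced emergence with normal bacterial counts suggests a metabolic contribution, and its disappearance at the high dose indicates masking. Reduced emergence with low counts may only reflect poor growth or colonisation. Confirm hits by restoring the gene. Report a pathway as dispensable only if the low-dose confidence interval rules out a meaningful loss, giving the dose and diet.

Support for this effect comes only from fatty acid degradation in this host on fish food. The explanation is inferred and the threshold is unknown, so use the paired doses to check each new pathway.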